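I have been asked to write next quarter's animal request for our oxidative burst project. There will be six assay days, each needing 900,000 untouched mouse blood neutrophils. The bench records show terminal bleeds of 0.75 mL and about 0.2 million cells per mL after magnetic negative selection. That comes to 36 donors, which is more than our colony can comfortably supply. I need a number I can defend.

My total depends on a yield that may be needlessly low. Platelets often stick to mouse neutrophils and reduce their recovery during selection. Depleting platelets before bleeding might double or triple the yield, with no reported downstream effect, but the evidence is thin. With ethics approval, I will pilot anti-GPIbα, about 2 µg/g intravenously the day before, against an isotype control. If purified cells divided by starting neutrophils rises without activation or an altered burst, I will request 900,000 / (measured yield × 0.75) donors per day, rounded up.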